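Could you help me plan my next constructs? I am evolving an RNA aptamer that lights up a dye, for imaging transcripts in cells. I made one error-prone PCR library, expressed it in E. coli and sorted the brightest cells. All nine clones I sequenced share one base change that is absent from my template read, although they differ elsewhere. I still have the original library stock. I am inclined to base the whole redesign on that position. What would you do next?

First, plate the original stock, selecting only for the plasmid, and sequence about four colonies chosen regardless of brightness. A variant invisible in your template read can dominate a library before sorting, so even nine otherwise different winners may share a neutral change through ancestry.

If the unsorted clones carry it too, treat it as probable background and look at the changes that distinguish your winners. If they lack it, it probably was not dominant, but sequence more before claiming enrichment. Either way, test it alone in a verified parent before redesigning.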